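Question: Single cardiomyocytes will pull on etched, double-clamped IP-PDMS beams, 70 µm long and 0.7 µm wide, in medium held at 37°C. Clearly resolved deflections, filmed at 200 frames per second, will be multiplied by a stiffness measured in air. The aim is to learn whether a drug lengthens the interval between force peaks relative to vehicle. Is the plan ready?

Model answer: One might fear missing the peaks, but frames 5 ms apart sample a heartbeat amply.

The conversion factor does come from outside the working environment, and such a factor can misstate every amplitude. Beams like these can be about six times less stiff once wet, perhaps through loss of built-in tension, so the peaks may well be drawn much too tall. To mislead, however, that error needs a conclusion that rests on their height. This one rests on their spacing, and multiplying a trace by any positive constant leaves every peak at the same moment.

The plan is ready. Locate the peaks, find each cell's mean interval, and compare drug with vehicle across independent cultures, reporting the difference in milliseconds.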